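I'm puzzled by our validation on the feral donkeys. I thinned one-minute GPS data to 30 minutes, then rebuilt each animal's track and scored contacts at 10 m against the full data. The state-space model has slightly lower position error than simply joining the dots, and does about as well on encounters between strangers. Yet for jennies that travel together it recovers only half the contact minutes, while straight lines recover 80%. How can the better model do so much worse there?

Most likely the model is smoothing each jenny separately and losing what their tracks have in common. Contact depends on the error in the distance between two animals, which individual position error doesn't measure. If companions are sampled at the same moments, straight lines cut the same corners for both, so both can be 100 m wrong yet still 5 m apart. A model fitted to each animal bends their paths differently and need not pass through the fixes, and a few metres is enough to break a 10 m contact for many minutes in a row. Strangers have little shared error to lose, so they score similarly either way.

If you scored simulated tracks or contact probabilities, suspect that first. Independent draws scatter companions apart between fixes, even when their mean paths coincide. Rescoring with the mean paths will tell you quickly.

Otherwise, plot true and reconstructed separation against time since the last retained fix for a few close pairs. Model separation that balloons midway points to the interpolation, so refit with movement parameters shared across companions. Separation that is already inflated at the fixes points to oversmoothing, so fix the measurement error at a value from stationary collar tests.

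Straight lines may also be flattered by your score. They keep a pair together for the whole half hour whenever both ends are close, so compare precision and total contact minutes as well as recall. Try thinning again with companions' schedules offset by 15 minutes, too. If shared error is the explanation, much of their advantage should disappear, which matters if your field collars aren't synchronised.

I'd choose the method on pairwise distance error and contact totals in held-out pairs, and happily keep straight lines if they win. A joint model with correlated movement is the next thing to test if neither is adequate. If you use a model on the field data, collapse its contacts to 30-minute windows and check each pair against the raw fixes, reporting both rates where companions lose contacts. If you only need the proportion of time together, simultaneous fixes give you that without interpolation.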